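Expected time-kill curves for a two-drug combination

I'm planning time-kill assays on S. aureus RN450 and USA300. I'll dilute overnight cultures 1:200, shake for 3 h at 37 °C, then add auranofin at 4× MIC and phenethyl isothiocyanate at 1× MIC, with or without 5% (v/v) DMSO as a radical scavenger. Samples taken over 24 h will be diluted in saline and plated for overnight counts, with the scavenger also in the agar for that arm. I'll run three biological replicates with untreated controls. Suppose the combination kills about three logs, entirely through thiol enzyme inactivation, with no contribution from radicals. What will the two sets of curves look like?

I need to ask whether DMSO changes anything besides radicals, since one arm has about 0.7 M of it in both broth and agar. Could it intercept the drugs? Auranofin's gold binds thiols and selenols strongly, and the isothiocyanate also reacts readily with thiols. DMSO is a poor competitor for either reaction, and it would not restore the inactivated enzymes. It could slightly change how these hydrophobic compounds partition into cells, which matters most for the isothiocyanate at only 1× MIC, but I would expect a modest shift in a medium that is still 95% aqueous.

Next I consider growth. S. aureus generally tolerates 5% DMSO, although it may grow somewhat more slowly. That could delay killing a little, and an untreated control would not cancel the effect. To mimic substantial rescue, however, DMSO would have to increase survival tenfold or more. Mild slowing seems unlikely to do that when both arms start from the same growing culture and the lethal event is direct chemical inactivation of enzymes.

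The plates also differ, and injured cells might recover differently on DMSO agar even if healthy cells do not. With no radical-driven death after plating, though, there is nothing for the scavenger to rescue, and I would expect any solvent penalty to be small against three logs. Plating a few treated samples on both agars would measure it.

I therefore expect the curves with and without DMSO to lie close together in each strain, both falling by about three logs, to roughly 0.1% of the starting count, while untreated cultures grow to a plateau. Small offsets of a few tenths of a log would be unsurprising, and the strains may differ in timing, but I expect no substantial rescue by DMSO.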